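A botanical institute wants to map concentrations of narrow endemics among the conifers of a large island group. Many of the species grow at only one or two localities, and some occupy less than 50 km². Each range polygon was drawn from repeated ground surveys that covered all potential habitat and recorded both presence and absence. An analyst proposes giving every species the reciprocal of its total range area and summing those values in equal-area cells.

**1. Under what conditions would this weighting mislead?**

It misleads when many small mapped ranges are merely buffers around a record or two of poorly collected species. Those areas are usually underestimates, so collecting sites become false hotspots. Broad-scale maps of that kind need a weight such as 1/(A + 60,000 km²), with the constant tuned by comparing maps.

**2. Do the conifers with one or two localities meet those conditions?**

They do not. Surveyors searched all potential habitat and recorded where the trees were absent, so the small areas are real measurements. A conifer confined to one ridge deserves its high weight, and an isolated peak on that ridge is just what the institute hopes to find.

**3. How should the analyst proceed?**

The analyst should go ahead as proposed, calculating 1/A from each range area A, summing over the species in each cell and ranking the cells. Adding a large constant would give nearly identical weights to trees occupying 50 and 5,000 km², discarding a hundredfold difference that the fieldwork established.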